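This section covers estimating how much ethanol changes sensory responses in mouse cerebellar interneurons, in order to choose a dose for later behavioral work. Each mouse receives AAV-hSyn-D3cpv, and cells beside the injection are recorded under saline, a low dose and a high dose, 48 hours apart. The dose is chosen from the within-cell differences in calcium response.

1. Finish by day 10 after virus injection. Cells are bright by days 3–4 but may last only about 6 days, or 12 with mannitol, so after a three-week wait, degeneration could masquerade as a drug effect.
2. Give intraperitoneal mannitol (15%, 30 mL/kg) 15 minutes before virus, because three sessions won't otherwise fit.
3. Count backward: 10 − 2 × 2 makes day 6 the latest start. Habituate before surgery, leaving three days for recovery.
4. Counterbalance doses, so decline isn't tied to one treatment.
5. Check pilot stacks for beaded axons, since these timings are weakly established.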